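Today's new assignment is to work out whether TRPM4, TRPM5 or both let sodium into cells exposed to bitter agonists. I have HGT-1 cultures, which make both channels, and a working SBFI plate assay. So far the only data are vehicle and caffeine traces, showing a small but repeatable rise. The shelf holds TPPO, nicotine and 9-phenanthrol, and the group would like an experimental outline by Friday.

I should silence each channel separately and treat that as the deciding test. Blockers would be quicker, but 500 μM TPPO alone lifts this signal about as much as 3 mM caffeine. Together they give roughly double, so I could wrongly dismiss a channel whose knockdown removes most of the response. Nicotine pulls resting sodium down, and 9-phenanthrol overlaps the dye's spectrum.

I will need mock and non-targeting controls, plus qPCR. Losing about half the transcript should suffice. Every group gets vehicle and agonist, with readings every five minutes at 340/380 nm excitation and 500 nm emission. Caffeine adds only a few percent, so I will run six wells per condition on at least four independent occasions.

At 30 minutes, I will take R(agonist)/R(vehicle) − 1 as the response and 1 − response(knockdown)/response(control) as the fraction lost.

The evidence against TPPO covers one high dose in one line, so I can titrate it alone. If some dose leaves the baseline flat, I will compare combination minus blocker with agonist minus vehicle. Otherwise, I will rely on knockdown.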